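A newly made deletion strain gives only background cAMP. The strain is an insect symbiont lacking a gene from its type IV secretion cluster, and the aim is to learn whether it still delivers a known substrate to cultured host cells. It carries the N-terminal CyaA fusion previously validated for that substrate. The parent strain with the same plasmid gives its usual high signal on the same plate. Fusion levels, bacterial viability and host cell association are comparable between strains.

Read this as a delivery defect in the deletion strain. A flat reading is ambiguous when an untested protein has been tagged at just one end, since CyaA in that position may block delivery despite good expression. Such candidates need fusions at both ends. Here the orientation is validated for this very protein, and the parent delivers the identical fusion, so tag position does not explain the loss. Keep the present construct. Repeat with independent cultures, then restore the deleted gene and check that cAMP recovers before attributing the defect to that gene.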